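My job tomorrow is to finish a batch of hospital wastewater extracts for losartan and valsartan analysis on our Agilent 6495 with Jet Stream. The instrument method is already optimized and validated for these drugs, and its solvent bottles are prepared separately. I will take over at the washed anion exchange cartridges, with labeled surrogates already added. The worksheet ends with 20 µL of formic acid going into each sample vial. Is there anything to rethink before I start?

Formic acid next to sartans makes me pause, because it can be costly in the mobile phase. On at least one 6495 with Jet Stream, running with 0.1% formic acid leaves most sartans with about a tenth of the protonated-ion response they have with 1 mM ammonium fluoride. If I were choosing the eluents, I would start with fluoride.

But my 20 µL goes into the vial. The tenfold difference concerns the additive pumped continuously through the column and into the source. Acidifying the extract after an ammoniacal elution is a normal part of this preparation, including when the separation runs on fluoride. The eluents are already settled, and nothing I am doing alters them.

So I will elute each cartridge with 2 mL of 98:2 methanol:ammonia, prepared from the 7 M methanolic stock, evaporate and make up to 1 mL. Then I will add the 20 µL of formic acid as written, mix and queue the vials.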